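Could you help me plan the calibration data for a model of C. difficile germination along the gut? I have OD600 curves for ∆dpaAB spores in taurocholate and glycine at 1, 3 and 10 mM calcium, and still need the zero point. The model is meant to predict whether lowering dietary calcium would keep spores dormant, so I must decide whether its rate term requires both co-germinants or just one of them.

Collect your zero point in untreated buffer with CaCl2 simply omitted. Germination apparently needs micromolar calcium, probably as a cofactor, so a chelated zero would build a false requirement for both signals into your model. If unsupplemented spores germinate with 0.2% taurocholate and 50 mM glycine, let glycine suffice and calcium accelerate.

Probe depletion separately with 0–50 µM EGTA. At the lowest blocking dose, compare nothing, EGTA, equimolar calcium, and both. Rescue without stimulation by calcium alone justifies a separate, provisional trace term. Keep those wells out of your co-germinant fit.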